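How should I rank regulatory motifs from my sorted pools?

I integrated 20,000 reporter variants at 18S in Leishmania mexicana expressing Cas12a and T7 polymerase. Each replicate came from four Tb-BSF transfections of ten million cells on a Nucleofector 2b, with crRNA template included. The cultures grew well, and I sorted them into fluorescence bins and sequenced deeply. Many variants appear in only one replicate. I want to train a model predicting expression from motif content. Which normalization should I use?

Your reads come from descendants of the cells that originally integrated a donor. Tb-BSF with cutting gives roughly one integrant per 2,000 cells, so each replicate probably began with about 20,000 founders, or one per variant. Chance alone would leave about a third of variants absent, and many others would reflect one clone's quirks. Normalization cannot restore them.

Rebuild before modelling. Keep Cas12a cutting, but use the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient on the same program. Per kit cuvette, combine 10⁸ washed cells in 100 µL of reagent with 20 µL of heat-sterilized DNA containing 10 µg each of linearized donor and crRNA template. Pulse once with X-001.

Expect about a million founders per cuvette, so 250-fold coverage takes five cuvettes per replicate. Evidence for that rate is limited, so check by limiting dilution before appreciable growth: efficiency = −ln(fraction of empty wells) ÷ input cells per well.

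Passage more than five million viable transfectants, check representation against the plasmid pool, and then sort and fit your model.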